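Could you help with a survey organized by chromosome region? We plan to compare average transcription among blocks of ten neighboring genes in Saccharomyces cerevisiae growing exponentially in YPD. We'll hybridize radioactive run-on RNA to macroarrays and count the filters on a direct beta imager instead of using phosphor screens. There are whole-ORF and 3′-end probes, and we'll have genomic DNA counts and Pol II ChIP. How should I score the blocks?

Subtract the difference between the run-on and ChIP length curves before averaging any block. Run-on on these filters falls with ORF length faster than ChIP does, even after DNA normalization, so plain averages mark down blocks containing long genes.

Normalize to genomic DNA, average replicates, and z-score both assays' log2 values. For each probe design separately, fit both against length with lowess, starting at a 20% span. Take each gene's run-on score minus (run-on fit − ChIP fit). Restore the log2 run-on standard deviation and mean, unlog, and average those values within each block.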